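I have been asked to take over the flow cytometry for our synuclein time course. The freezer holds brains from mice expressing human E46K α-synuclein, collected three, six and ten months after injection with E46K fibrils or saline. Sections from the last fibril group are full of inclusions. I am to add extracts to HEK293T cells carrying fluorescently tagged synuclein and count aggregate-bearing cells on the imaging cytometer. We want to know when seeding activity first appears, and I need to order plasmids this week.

I should order full-length α-synuclein–YFP carrying both E46K and A53T. My instinct was E46K alone, to match the mice, but that reporter can stay at background even with brain full of aggregates. I could end up concluding that seeding never begins.

The likely reason is that my cells divide about daily, diluting any aggregate that grows slowly. E46K would let the reporter take on the seed's fold, and A53T would help it aggregate fast enough to persist. Using a cytometer changes none of this, since the loss would happen in the dish before I harvest.

That explanation is unproven and the evidence is narrow, so I will check before spending the early samples. I'll put inclusion-positive ten-month extracts and saline extracts on both the single and double mutants, harvest after about four days, and gate each line against its own saline background. Whichever separates them best gets the time course.

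For early positives, I also need to confirm that the injected fibrils that could reach a well fall far below the detection limit of a fibril titration.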